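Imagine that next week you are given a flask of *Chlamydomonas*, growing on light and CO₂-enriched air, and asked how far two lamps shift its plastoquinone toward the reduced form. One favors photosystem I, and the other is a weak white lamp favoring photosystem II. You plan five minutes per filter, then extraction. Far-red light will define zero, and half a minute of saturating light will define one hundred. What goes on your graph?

You would naturally expect the brightest light to give the most reduction. But in this alga, on filters, that burst leaves about half of all the plastoquinone reduced. Your weak white lamp leaves about two-thirds. Add DBMIB to stop plastoquinol being oxidized, and the reference hardly moves, so a reassuring inhibitor control doesn't make it a maximum. The likely explanation is exchange between photosynthetic and stored plastoquinone during illumination, though the cells might simply start with different amounts of stored plastoquinol.

So make two filters from every replicate flask, and handle them for equally long. One gets the burst, and one gets five minutes of your most reducing lamp. Is the second consistently more reduced? Then your hundred is just a calibration point.

Now for the graph. Try putting F, plastoquinol over total plastoquinone, in the first panel, since no reference enters into it. For the second panel, subtract the far-red F from the sample's, divide by the gap between your references, and multiply by a hundred. Draw that axis tall enough to show every point.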